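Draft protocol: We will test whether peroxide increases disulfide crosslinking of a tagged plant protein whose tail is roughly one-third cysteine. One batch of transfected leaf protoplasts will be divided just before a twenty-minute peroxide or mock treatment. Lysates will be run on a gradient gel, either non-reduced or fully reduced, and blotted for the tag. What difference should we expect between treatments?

Comments: Unequal transfection is the usual objection, but dividing a single batch disposes of it.

My concern is that the design offers only two extreme conditions. When a fraction of the underlying activity is enough to decide each outcome, large changes leave no trace. Hybrid male fruit flies can reject another species' females completely despite a real shift in preference, probably because several cues each suffice for rejection. The shift appears when they are offered intermediate, hybrid females.

Disulfides are probably redundant in a similar way, with any one keeping a subunit in an oligomer. You may well see only oligomer in both non-reduced lanes and only monomer after complete reduction, and wrongly decide that peroxide does nothing.

A difference in such a cysteine-rich protein may show only under partial reduction, where the treated sample should retain more oligomer if peroxide adds crosslinks. Unless the non-reduced lanes already show a mixture, revise as follows.

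1. Lyse without reductant, adding 100 mM N-ethylmaleimide.
2. Split each lysate across a trial series of 0, 1, 4, 10 and 30% β-mercaptoethanol. Do not assume that the customary 4% reduces this protein completely.
3. Match protein concentration and heating, and load the treatments side by side.
4. Compare oligomer fractions where the mock sample shows both monomer and oligomer, then repeat that dose with fresh preparations.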